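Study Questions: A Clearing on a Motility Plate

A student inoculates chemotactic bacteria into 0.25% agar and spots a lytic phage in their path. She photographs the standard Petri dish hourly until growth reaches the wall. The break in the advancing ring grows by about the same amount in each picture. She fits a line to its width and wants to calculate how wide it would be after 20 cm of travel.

Extending her line would predict a broad gap where the front may already have closed.

**1. Why might the widening reverse?**

Killed bacteria leave attractant unconsumed, so the gradient beside the gap points inward. Both flanks follow it and can meet in a lagging cusp. A narrow infection then travels with the front, leaving a thin clear trail. Her dish offers too little distance to reveal this.

**2. What should she do instead?**

She should passage leading-edge cells until their speed stabilizes, then inoculate near a corner of a 24-cm plate with phage about 2 cm ahead. After overlaying mineral oil to prevent drying, she should image for about 48 hours. Subtracting consecutive frames isolates the front, so she can measure its gap at 20 cm directly.

**3. When may she call the outcome steady?**

The width must plateau, and infection speed must equal front speed. This is not guaranteed, since stiff agar or too few phage can prevent stable transport. She should use 0.2–0.3% agar and try a dilution series of phage.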